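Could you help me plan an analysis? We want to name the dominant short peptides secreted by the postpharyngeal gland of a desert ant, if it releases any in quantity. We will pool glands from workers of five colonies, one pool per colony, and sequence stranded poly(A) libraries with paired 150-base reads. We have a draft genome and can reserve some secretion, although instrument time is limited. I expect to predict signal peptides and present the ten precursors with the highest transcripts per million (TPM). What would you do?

Sorting by TPM is the natural first move, and it will give you a starting list. Before calling those ten dominant, see where their reads lie. In another ant, *Tetramorium bicarinatum*, two related venom peptide genes have much deeper coverage over a long 3′ untranslated region (UTR) than over the coding sequence (CDS). TPM counts those reads, so a gene can rank very high with scarce or undetected peptide. The pattern is unusual even in that species, and its frequency in yours is unknown.

1. **Inspect each leader.** View its alignments and verify the gene boundaries, since a draft annotation can join neighbouring genes.
2. **Measure the imbalance.** Divide mean 3′ UTR depth by mean CDS depth in each library.
3. **Compare with controls.** Use well-expressed transcripts of similar total and UTR length from the same library. If your candidate is evenly covered, keep TPM. If the controls are just as skewed, address library bias before continuing.
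4. **Exclude mapping errors.** For a candidate far more skewed than its controls, look for reads misassigned from repeats or related genes.
5. **Make a second ranking.** If the excess survives, calculate CDS depth for all candidates as aligned bases within the CDS divided by CDS length. This removes the UTR's contribution, but has not been shown to predict peptide abundance better. Present it beside TPM.
6. **Measure the disputed peptides.** Give your mass spectrometry time to candidates whose ranks disagree. TPM probably overstates their coding RNA, yet an abundant coding region that was poorly captured would produce the same coverage plot.
7. **Follow up important absences.** Untargeted runs can miss peptides, so use a calibrated, targeted assay before discarding a candidate you care about.

Reserve that secretion now, and call a UTR-heavy candidate dominant only after measuring plenty of its peptide.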